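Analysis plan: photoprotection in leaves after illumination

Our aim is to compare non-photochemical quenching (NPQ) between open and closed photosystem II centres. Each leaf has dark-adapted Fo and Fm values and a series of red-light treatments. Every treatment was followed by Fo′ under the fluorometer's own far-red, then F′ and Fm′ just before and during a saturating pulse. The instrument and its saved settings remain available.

Fo and Fo′ differ so little that any brightening of the measuring light by built-in far-red can conceal substantial NPQ. We will therefore divide readings made under far-red by the on/off signal ratio of an inert fluorescent standard. After removing photosystem I background, we will calculate open-centre NPQ as (Fo/Fo′ − 1) × Fm/Fo.

For verification, each leaf's Fm/F′ − 1 will be regressed on Fm/Fm′ − 1, using only points with reopened centres. These pairs are nearly simultaneous, and their slope should reproduce the directly calculated open-to-closed NPQ ratio.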